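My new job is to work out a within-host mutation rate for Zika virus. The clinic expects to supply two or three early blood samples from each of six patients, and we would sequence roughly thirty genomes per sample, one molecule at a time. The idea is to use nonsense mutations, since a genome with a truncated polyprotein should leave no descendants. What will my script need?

I am assuming that every stop is new, and I should test that. Stop-bearing lineages can persist in dengue, and an identical stop has been seen across time points in acute hepatitis C. I don't know that Zika does this, but if it does, I could count one mutation several times.

I need a table of each stop's patient, sampling day, position and surrounding bases.

Before collapsing anything, I must look for editing, for instance G-to-A changes at tryptophan codons. APOBEC3 hotspots in HIV-1 cellular DNA produce the same stops over and over independently, and collapsing those can lose upwards of half the stops. Any such sites here get their own rate. I will join their copies only if something shows kinship, such as a shared rare change outside an editing context.

Next comes coincidence. The expected number of copies is the number of genomes times that substitution's usual rate. With under a hundred genomes per patient and normal polymerase error, that is far below one. A repeat well above it, outside editing contexts and private to one patient, gets one count over all that patient's samples. Seeing it on different days would strengthen the call. A repeat that fails could be a hotspot, an artifact or luck, so I will handle it separately and require evidence of descent before merging.

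For the rate, I will use 3K/M, where K is retained events and M is the possible stop-creating substitutions summed over genomes, omitting separated sites. This treats all substitutions as equally likely.

I can't claim that collapsing gets me closer to the truth. Absent editing hotspots, I probably still overshoot, since reverse transcription mistakes and inherited stops caught only once stay in. I will write the editing screen first and have the script print collapsed and uncollapsed rates together.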